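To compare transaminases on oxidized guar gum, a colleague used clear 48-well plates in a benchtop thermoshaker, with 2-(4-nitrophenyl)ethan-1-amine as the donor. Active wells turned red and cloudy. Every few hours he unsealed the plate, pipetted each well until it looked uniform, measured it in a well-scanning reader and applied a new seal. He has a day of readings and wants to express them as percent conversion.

These readings are only semi-quantitative. The red product is a precipitate, and its opaque suspension gives errors of unknown size and direction. He should repeat the run with the plate shaken upside down, so that the solid collects on an adhesive seal as a transparent layer. That seal must stay on throughout, since replacing it discards the accumulated signal.

1. Set up quadruplicates containing acceptor, 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL enzyme in 50 mM HEPES, pH 7.5. Include blanks and 0.1–1.0 mM pyruvate standards. The usual 200 µL volume is for 96-well plates, so check linearity and leakage with the volume and film chosen here.
2. Seal tightly with optically clear adhesive PCR film and read a baseline.
3. Shake film side down at 37 °C and 600 rpm, making sure the liquid touches the adhesive.
4. At each time point, turn the plate upright and read through the film at 440 nm, averaging nine positions per well. Invert it again and continue.
5. Let the standards react fully, for about 24 hours, confirming depletion by HPLC if possible. Fit a line to their blank-corrected absorbances.
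6. Calculate product as (blank-corrected absorbance − intercept) / slope, and percent conversion as 100 × product / initial acceptor concentration. State whether the acceptor means oxidized or all oxidizable residues. Above 1.0 mM product, or wherever linearity ends, use less volume per film area and recalibrate.
7. After the final reading, peel off the film, rinse it with water and stick it on a clean plate. Read it and the leftover liquid separately to see whether gelled gum trapped color.

He should compare whole curves, since a fast enzyme may inactivate early, and check standard stability beyond 36 hours. The signal reflects donor consumption and has little independent validation on polymers, so important yields need direct product analysis.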